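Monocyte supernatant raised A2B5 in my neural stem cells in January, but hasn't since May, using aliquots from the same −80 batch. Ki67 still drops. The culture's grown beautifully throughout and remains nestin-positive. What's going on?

Most likely your neural stem cells have drifted with passage. Months of continuous culture favour fast-growing cells, which can lose or change their glial response while staying nestin-positive and even forming spheres. In human embryonic stem cell-derived cultures, the A2B5 response can be gone by passages 20 to 30 while Ki67 still falls, though the limit may differ for your line. The Ki67 drop shows that the supernatant retains some activity, but slowing division and inducing A2B5 may depend on different factors.

That leaves room for the second possibility, that the relevant factor has decayed in storage. This is less likely in unopened aliquots at −80°C, unless the freezer warmed up. Third is a change in reagents around May, particularly the A2B5 antibody, B27, coating or basal medium. Neurobasal/B27 can mask differentiation while Ki67 still drops, so if you switched to it, compare it with KnockOut DMEM/F-12 plus 2% B27. A2B5 is an IgM against surface gangliosides, so the antibody tolerates freeze-thawing poorly, and detergent or methanol can strip the antigen.

Look first at your passage numbers and untreated controls from January and now. If baseline A2B5 has risen, the cells have probably shifted and left little room for an increase, though a lower baseline also fits drift. If it has vanished, check the staining, using fresh antibody on live or lightly fixed, unpermeabilised cells.

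The deciding experiment is to thaw a vial frozen in or before January, give it two passages to recover, ideally staying below passage 10, and run it beside the current culture with identical reagents. Give each control medium, the stored supernatant and, if possible, fresh supernatant. Add wells with BMP4 and LIF, at about 20 ng/ml each for five to seven days, and stain those for GFAP as an independent check of glial competence.

If only the early cells respond, it's drift, so bank plenty of them and aim to work below passage 10, counting the passages before freezing too. Get the current culture checked for copy number changes before trusting its other results. If only fresh supernatant works, make a new batch in single-use, low-binding tubes and use it within a couple of months. If neither culture responds to either supernatant, go back to January's reagent lots where you can, and test for mycoplasma, which can hide in thriving cultures. If you have no early vial, get low-passage cells from the original source.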